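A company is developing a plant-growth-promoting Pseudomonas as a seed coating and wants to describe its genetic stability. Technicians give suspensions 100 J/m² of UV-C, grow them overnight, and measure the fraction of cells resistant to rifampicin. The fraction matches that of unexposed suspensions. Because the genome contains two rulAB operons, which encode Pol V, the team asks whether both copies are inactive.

**How do these counts arise?** They come from descendants of survivors. Severe killing probably removes would-be mutants, and regrowth masks the damage.

**Are both operons therefore inactive?** That does not follow. Strains with multiple copies can be UV-sensitive, appearing unresponsive at 100 J/m² yet showing tens-of-fold induction around 5 J/m².

**How can the team check?** It should expose cultures to 0, 2, 5, 10, 20 and 100 J/m², measure survival before regrowth, and divide each median resistant fraction by the unexposed median. The whole series matters because few strains have been characterized this way.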